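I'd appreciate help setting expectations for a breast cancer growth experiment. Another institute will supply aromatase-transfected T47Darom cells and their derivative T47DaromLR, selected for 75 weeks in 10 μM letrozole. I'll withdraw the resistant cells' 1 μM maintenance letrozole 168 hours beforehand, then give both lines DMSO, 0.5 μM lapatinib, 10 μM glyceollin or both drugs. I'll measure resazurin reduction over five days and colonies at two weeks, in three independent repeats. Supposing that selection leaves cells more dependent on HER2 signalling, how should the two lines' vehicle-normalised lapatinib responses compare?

The step I'd look at hardest is letrozole withdrawal. Letrozole is a reversible inhibitor, so a week with medium changes should leave negligible carryover. It also frees aromatase to make oestrogen if androgen is available, and oestrogen signalling can cushion cells against HER2 inhibition. Phenol red and unstripped serum can add to that. To erase your difference, though, this would have to largely undo a dependence established over 75 weeks. Some narrowing is more plausible, particularly by the end of the colony assay. Keep the medium, serum and androgen supply the same for both lines.

Resazurin reports reducing capacity, which lapatinib could lower before cell numbers fall, and overgrown vehicle wells can exhaust the dye and understate inhibition. With subconfluent cultures and a linear incubation, these effects should alter the size of the response more than its ranking, and colonies provide an independent check. Matched DMSO at around 0.1% should contribute little.

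Serum proteins bind much of the lapatinib, but they do so equally for both lines. A nominal 0.5 μM should still inhibit HER2 and EGFR substantially, while staying below the concentrations that are broadly toxic.

On your assumption, T47DaromLR should be inhibited more, retaining a lower percentage of its own vehicle resazurin signal and forming relatively fewer or smaller colonies. Parental T47Darom should respond only modestly, since T47D cells are not HER2-amplified. Expect partial inhibition in the resistant line, with the gap developing over the five days, and record vehicle doubling times because faster growth can itself magnify apparent sensitivity.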